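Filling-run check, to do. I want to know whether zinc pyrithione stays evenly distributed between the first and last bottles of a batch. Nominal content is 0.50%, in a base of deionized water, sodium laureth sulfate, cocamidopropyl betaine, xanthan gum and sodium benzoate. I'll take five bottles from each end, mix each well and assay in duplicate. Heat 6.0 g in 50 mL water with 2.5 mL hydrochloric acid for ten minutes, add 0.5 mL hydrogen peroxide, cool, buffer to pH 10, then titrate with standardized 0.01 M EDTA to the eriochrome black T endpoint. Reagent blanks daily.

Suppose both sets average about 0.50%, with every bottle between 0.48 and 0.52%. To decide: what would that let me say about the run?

If this check wrongly passed the run, I would look first at what the titration counts. EDTA measures zinc and other metals that respond at pH 10, and a reagent blank cannot reveal any contributed by the shampoo base. A dissolved, evenly distributed metal background could mask settling of the zinc pyrithione particles.

Your 6.0 g portion should contain 30 mg of active, about 94 µmol, requiring roughly 9.4 mL of EDTA. The formula has no other zinc ingredient and uses deionized water. Calcium or magnesium from the gum and surfactants might contribute a few tenths of a millilitre, as a rough estimate. That could bias the absolute content slightly, but a 10% loss of active would still lower the titre by about 0.9 mL. Hiding substantial segregation would require background metal to supply much of the titre, which is implausible with this base and an average matching the nominal content.

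The titration also cannot tell intact pyrithione from degraded material, since the acid and peroxide treatment deliberately frees the zinc. For this to mislead you, pyrithione would have to be lost preferentially from one end of the run while its zinc stayed behind. That is unlikely during a single filling run. The realistic failure is settling or poor mixing of the particles, which moves the zinc with them and would show in your assay.

You could therefore say that zinc pyrithione content, measured as zinc, was consistent between the beginning and end of filling, with all ten bottles within 4% of nominal and no evidence of meaningful drift or segregation. That answers your question. Keep the statement to the ends you sampled, since it does not directly cover a mid-run disturbance or later settling within bottles, which you remixed before assay.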